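When does being nearby pass for belonging? In fluorescence microscopy, a protein on the rim of one kind of membrane pit can overlap an adjacent pit of another kind and be assigned to it. Labelling both kinds lets the observer ask whether the association survives where they lie apart.

In a flow chamber, bacteria that have simply settled are stained along with attached biofilm, so a poorly adhering strain looks better than it is. Both measurements sweep in neighbouring material and exaggerate membership.

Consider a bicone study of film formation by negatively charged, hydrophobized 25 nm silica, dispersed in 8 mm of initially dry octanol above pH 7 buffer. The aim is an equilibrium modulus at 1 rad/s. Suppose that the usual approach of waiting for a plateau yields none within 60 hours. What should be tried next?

The bicone also senses neighbours. Adsorbed silica corresponds to attached biofilm, and sediment to settled cells. Even particles repelled by the interface can accumulate on it, probably because incoming water destabilizes them, and so imitate a steadily strengthening film.

Presaturating the oil is tempting, but may worsen the drift by destabilizing the particles immediately. Nor can a liquid interface be flushed like a chamber. Instead, stand dispersions in dry, partly wet and saturated octanol, and dry octanol over buffer, for 60 hours, matching the cell's material and oil depth. Follow haze and supernatant concentration, and interpret only moduli preceding appreciable deposition. Then seek independent evidence of adsorption by comparing pendant drop tension with a particle-free blank.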